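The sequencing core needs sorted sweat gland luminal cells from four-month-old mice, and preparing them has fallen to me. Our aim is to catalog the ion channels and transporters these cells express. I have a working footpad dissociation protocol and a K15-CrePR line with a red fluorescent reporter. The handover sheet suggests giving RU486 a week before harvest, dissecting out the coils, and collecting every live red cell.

That timing would put myoepithelial RNA into my luminal libraries, because K15 appears to become active in both layers as glands mature. Trimming the adult pulse probably would not rescue it. I will instead treat pups daily on postnatal days 5 through 9 and sort at four months.

Reports of early selectivity are mixed, so I must check it here. I will stain for K8 and smooth muscle actin at day 22 and again before sorting, looking for essentially luminal-only label, with vehicle controls to reveal leak.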